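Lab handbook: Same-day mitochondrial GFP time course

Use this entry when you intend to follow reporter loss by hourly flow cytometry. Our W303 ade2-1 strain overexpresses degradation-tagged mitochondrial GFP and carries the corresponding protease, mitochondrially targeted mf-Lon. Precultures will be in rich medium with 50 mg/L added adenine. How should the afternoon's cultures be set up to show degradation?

1. Grow the strain, a protease-free control and an untagged GFP control to OD600 1.2–1.5 in the preculture medium. Plentiful adenine preserves a bright starting population.
2. Wash the cells, because carried-over adenine works against the next step.
3. Resuspend at roughly OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. This is the essential step. Our strain cannot produce adenine, and its reporter visibly declines only when the supply is low. Left growing in preculture medium, a good strain looks defective.
4. Sample immediately and then hourly for at least three hours. The signal is lower after two to three, so stopping early can miss the change.
5. Collect both controls every time. Untagged GFP gets brighter after the transfer, which makes time zero a poor reference on its own.

A new lab member asks, "Can I count on this working for us?"

Yes, provided the strain is what its label says. This is the very background and reporter in which adenine withdrawal is known to lower the signal. Run the time course as written.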